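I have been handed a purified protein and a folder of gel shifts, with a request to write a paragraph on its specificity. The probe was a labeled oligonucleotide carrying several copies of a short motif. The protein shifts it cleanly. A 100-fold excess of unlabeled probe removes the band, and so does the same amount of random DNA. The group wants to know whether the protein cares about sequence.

Before I write "nonspecific," what would a selective protein have done here? With limiting protein and saturating probe, the remaining signal is about 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant (Kd) divided by the probe's. DNA that binds ten times more weakly would still erase about nine tenths of the band.

The larger gap is that nobody offered the protein the complementary strand. It could bind far more tightly, and no titration of these two competitors would tell me.

So I need direct affinities for each strand alone, the duplex, and scrambles matched in length and composition. I will also vary repeat number at fixed length, since one copy may bind poorly. Using surface plasmon resonance with equal, low DNA loading, I can titrate protein concentration P, fit equilibrium responses to R = Rmax × P/(Kd + P), and compare apparent Kd values. Any fusion tag gets tested alone.

For now, my paragraph will say that the protein binds DNA, including unrelated DNA in excess, and that its preference is undetermined.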